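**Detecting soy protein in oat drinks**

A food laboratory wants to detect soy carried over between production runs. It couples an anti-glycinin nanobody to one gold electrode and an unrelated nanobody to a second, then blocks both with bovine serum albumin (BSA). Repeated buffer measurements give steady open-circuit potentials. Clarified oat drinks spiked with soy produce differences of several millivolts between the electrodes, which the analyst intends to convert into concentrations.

Part of that difference may originate at the control. Proteins can shift a BSA-blocked nanobody surface's potential even when they wash off. Buffer measurements miss this, and subtraction reports it as soy.

Test the control alone with soy-free drink and the full glycinin range. If it moves beyond blank scatter, keep all sensing and control electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS, then rinse and record new baselines. This treatment has been tried on few surfaces, so verify that the control now stays flat and the sensing electrode still responds to glycinin.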